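Skimming the nanogel method, I'd have taken particles of the right size as proof of crosslinking. But polymer heated with its crosslinker in water can form convincing particles that dissolve on cooling, possibly because the collapsing chains shut the reagents out. Something can look finished before its durability has been tested.

That brings me to next month's work.

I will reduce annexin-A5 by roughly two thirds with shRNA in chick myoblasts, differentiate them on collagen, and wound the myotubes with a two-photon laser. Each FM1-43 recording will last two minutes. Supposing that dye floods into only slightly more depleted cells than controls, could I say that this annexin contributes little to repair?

I too would be judging permanence from a first appearance, which lets fragile successes count as real ones. Absence of flooding matches particle size while hot, and lasting another hour matches surviving the cooling. I might dismiss a protein that matters. The match has a limit, though: cells can also vanish through poor adhesion, so I need a control for that.

Incomplete knockdown of the related annexin-A6 in human myotubes can leave about half the traces impossible to call, probably owing to variable residual annexin. Experience varies between labs, and for chick cells I can only suspect it.

To find out, I'll map targets and unwounded neighbours on gridded coverslips and score them all an hour after wounding. Greater loss than in scrambled controls, with neighbours still attached, would point to failed repair. I'll test fusion first, and if the knockdown prevents it, add the shRNA eight hours into differentiation.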